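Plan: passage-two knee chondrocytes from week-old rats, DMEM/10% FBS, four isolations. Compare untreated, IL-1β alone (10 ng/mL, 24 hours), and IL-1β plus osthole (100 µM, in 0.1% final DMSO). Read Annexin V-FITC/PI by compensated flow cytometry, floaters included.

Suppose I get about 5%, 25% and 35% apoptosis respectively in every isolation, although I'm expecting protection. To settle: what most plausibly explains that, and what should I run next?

Most plausibly, 100 µM osthole is adding to cell death under these conditions. The next experiment is an osthole dose series, with and without IL-1β.

The rise from 5% to 25% shows that the IL-1β challenge worked, and a further ten points in all four isolations is unlikely to be noise. For a lipophilic coumarin, 100 µM is a high concentration, at which cell stress could readily outweigh any anti-inflammatory benefit. Protection at lower doses remains possible, but these data give no evidence of it.

Only the osthole group received DMSO, so could the solvent be responsible? It would have to kill an extra tenth of the cells in 24 hours, and more than that if it were also concealing protection. At 0.1% in medium with 10% serum, DMSO is normally well tolerated by chondrocytes, and appreciable toxicity generally takes roughly ten times as much or more. Even in stressed cells, it is a poor explanation for an effect this large.

For the next run, use 0, 1, 3, 10, 30 and 100 µM osthole, each with and without 10 ng/mL IL-1β, holding DMSO at 0.1% throughout as usual for a dilution series. Keep the four isolations, the 24-hour exposure and the collection of floaters. Report Annexin-positive, PI-negative cells separately from double-positive cells, count the viable cells recovered, and compare treatments within each isolation.

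If 100 µM osthole alone raises apoptosis from 5% to roughly 15%, its own toxicity is enough to explain the result. If it does little alone but still adds to IL-1β, it is sensitising the cells to the cytokine. If lower doses bring apoptosis consistently below 25%, there is a protective window, which can be confirmed with cleaved caspase-3. If none does, osthole is not protective in this model on this schedule.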